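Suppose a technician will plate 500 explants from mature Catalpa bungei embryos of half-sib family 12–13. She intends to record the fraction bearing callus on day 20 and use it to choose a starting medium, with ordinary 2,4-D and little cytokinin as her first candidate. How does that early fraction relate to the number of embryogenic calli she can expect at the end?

The early fraction adds together green, yellow and brown callus, but only surviving tissue can contribute later. On her first candidate, all the callus is brown and eventually dies, so the final yield is zero however high the early count.

Follow green callus instead, since it can regenerate. From N explants, the expected yield is N × g × y × e, where each factor is the fraction passing one stage.

Induction on MS with 1.5 mg/L benzyladenine (BA) and 0.2 mg/L naphthaleneacetic acid (NAA) makes g, the green fraction, just over one half. Light is the best bet here.

Transfer to DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA makes y, the fraction turning yellow-green and compact, nearly one half.

Returning that tissue to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA makes e, the embryogenic fraction, roughly one seventh.

Assuming that each callus advances as one piece and these rates hold in sequence, 500 × 1/2 × 1/2 × 1/7 gives about 18. She should induce with BA and NAA and plan on fifteen to twenty embryogenic calli.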